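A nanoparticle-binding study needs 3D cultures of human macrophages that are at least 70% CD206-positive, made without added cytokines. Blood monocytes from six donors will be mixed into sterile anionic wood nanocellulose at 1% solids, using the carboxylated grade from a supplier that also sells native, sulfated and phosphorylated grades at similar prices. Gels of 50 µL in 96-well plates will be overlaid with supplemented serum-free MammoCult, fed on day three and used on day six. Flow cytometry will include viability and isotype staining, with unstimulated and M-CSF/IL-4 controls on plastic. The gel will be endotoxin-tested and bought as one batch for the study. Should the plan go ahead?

The requirement is at least 70% CD206-positive cells by day six, with no added cytokine to drive them there. That leaves the medium and the gel to supply both survival and differentiation cues. If the MammoCult supplements include the usual hydrocortisone, that should favour CD206 expression, but it does not guarantee such a high fraction across donors.

Several ordinary concerns are already covered. Endotoxin testing addresses the most obvious inflammatory contaminant, viability and isotype staining guard against false positives, and the cytokine-treated control shows whether each donor's cells can respond. Gels of 50 µL with a day-three feed are unlikely to starve cells at ordinary seeding densities. Six donors give a reasonable view of biological variation.

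What I cannot justify from these facts is the choice of grade. Carboxylate, sulfate and phosphate groups are all anionic, but they differ in calcium binding, protein adsorption and the stiffness of the gel they form in medium. Sulfated fibrils, for example, may retain cell-secreted factors somewhat as heparan sulfate does. Monocytes respond to such differences, so the surface chemistry is effectively part of the differentiation stimulus. The carboxylated grade might work, but I have no sound basis for expecting it to reach 70%, or for naming a certain winner among the others. Buying one batch makes the result consistent without making it adequate, and the plastic controls would reveal a failure only after the material and donors had been committed.

Since the alternatives come from the same supplier at similar prices, comparing them costs roughly a week and a few extra wells. I would hold the bulk order and first run small quantities of all four grades at 1% with two or three donors, using the planned medium and flow panel. I would then buy the grade that clears 70% in each donor with good viable recovery, keeping the carboxylated one if it qualifies. If none does, the culture conditions need revising before the binding study starts.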